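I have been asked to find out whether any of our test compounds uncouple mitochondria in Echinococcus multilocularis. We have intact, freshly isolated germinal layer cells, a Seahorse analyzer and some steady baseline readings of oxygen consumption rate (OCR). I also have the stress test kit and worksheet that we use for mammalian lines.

The worksheet subtracts whatever OCR survives rotenone plus antimycin A. These cells can ignore both inhibitors while still responding to FCCP, so I could subtract nearly everything and then divide by noise. A flat trace would leave the mitochondrial share unknown.

Since that observation comes from one laboratory, I will first compare the inhibitors with vehicle, verifying the stocks on mammalian cells. If parasite OCR drops to a clear plateau, the correction stays. If it does not respond, I will omit both injection and subtraction.

After titrating FCCP and each compound separately, I will record baseline, add oligomycin to 1.5 µM, and inject compound, FCCP or matched DMSO into separate wells. The readings on either side of that injection give (OCR after − OCR before) / OCR before, provided the denominator is well above cell-free background. I need both controls on every plate and at least three independent experiments.

Finally, I will check membrane potential with TMRE. Faster respiration together with dimmer staining would support uncoupling.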